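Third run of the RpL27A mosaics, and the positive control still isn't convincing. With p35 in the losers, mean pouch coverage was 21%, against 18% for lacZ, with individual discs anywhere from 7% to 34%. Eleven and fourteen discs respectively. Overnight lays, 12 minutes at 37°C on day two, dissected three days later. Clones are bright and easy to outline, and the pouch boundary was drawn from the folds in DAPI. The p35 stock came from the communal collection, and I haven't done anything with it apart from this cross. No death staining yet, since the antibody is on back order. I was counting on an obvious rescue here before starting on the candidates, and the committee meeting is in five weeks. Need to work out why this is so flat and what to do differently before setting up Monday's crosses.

My best bet is mixed sexes hiding a rescue that's small anyway. Minute cells cover much less of the pouch in males, so pooling could explain much of your 7% to 34% spread. If these were unsexed, I'll look for two clusters within each genotype, then sex Monday's larvae at dissection and compare within one sex and batch.

Even working p35 may barely raise coverage, because it blocks death without fixing slow growth, so I'll add Xrp1 RNAi as the positive control for coverage and aim for 20 discs each.

Other causes, in order of likelihood:

1. The shock makes too many clones, which merge and shelter the losers, leaving little to rescue. I'll look for large fused patches in the existing images, then compare 6, 8 and 12 minutes, with neutral clones alongside. If losers are already far below neutral, there's room for rescue.
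2. Overnight lays spread larval age by about 16 hours. I'll switch to 4 hour lays, about 40 larvae per vial, and shock at 48 hours.
3. The p35 stock isn't what the label says. I'll cross it to GMR-Gal4 with GMR-hid, where it should restore the eye, and get a verified stock now.

Before Monday, I can check basal DAPI sections for pyknotic nuclei. Few in the lacZ clones suggests weak competition, while plenty in both genotypes implicates the p35 stock.

Five weeks allows this pilot and one repeat, with candidates joining only if the controls separate. If coverage stays flat, I'll borrow Dcp-1 and score border death, using TUNEL or pyknotic nuclei for p35, since the cells it protects can still stain for cleaved caspase.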